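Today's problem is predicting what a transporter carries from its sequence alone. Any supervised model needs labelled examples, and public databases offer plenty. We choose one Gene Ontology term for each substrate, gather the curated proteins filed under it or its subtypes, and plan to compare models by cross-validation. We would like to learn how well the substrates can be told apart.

A rushed analysis could reward your model for calling an ion channel an amino acid transporter. The ontology's own is_a links can be mistaken, however good the curation. Its 2025-03-16 edition puts glutamate-gated ion channels, GO:0004970, within amino acid transporters, GO:0015171, though glutamate only triggers their opening. So read the definition of every term that feeds your class, and ask whether the named substrate really travels through. Prune each wrongly attached branch whole, and afterwards gather proteins by their direct annotations. A high score cannot tell you the labels were right.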